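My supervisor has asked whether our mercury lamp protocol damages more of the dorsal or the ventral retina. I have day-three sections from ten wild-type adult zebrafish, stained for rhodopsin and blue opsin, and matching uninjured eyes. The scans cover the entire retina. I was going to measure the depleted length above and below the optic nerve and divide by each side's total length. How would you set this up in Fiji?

Draw a segmented line along the whole retina and put your boundary at half its length. The nerve lies inside the ventral half, so splitting there can turn a mainly ventral band of rod loss into a dorsal result, even after your length correction.

Mark rod and blue cone lesions independently, since they may lean opposite ways. For rods, use a constant threshold, such as half the rhodopsin signal at equivalent uninjured positions. Measure each lesion's length on either side of your boundary, divide by the half-length, and compare within fish.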